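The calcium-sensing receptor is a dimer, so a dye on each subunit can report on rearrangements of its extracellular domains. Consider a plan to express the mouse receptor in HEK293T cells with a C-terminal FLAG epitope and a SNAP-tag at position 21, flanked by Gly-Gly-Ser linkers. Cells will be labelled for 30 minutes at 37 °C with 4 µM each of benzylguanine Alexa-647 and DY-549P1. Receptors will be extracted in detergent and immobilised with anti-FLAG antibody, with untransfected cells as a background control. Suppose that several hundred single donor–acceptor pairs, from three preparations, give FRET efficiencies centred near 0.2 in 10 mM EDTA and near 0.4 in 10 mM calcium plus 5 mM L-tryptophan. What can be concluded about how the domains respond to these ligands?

Let's ask what this method needs. N-terminal SNAP-tag FRET was worked out largely on metabotropic glutamate receptors, and it relies on a dimer that survives detergent and an exposed terminus that tolerates a tag. Our receptor has the same architecture, with disulfide-linked subunits and large Venus flytrap domains. Position 21 lies just beyond the signal peptide, so the tag should remain on the mature protein, and surface labelling favours receptors that have folded and trafficked.

Could a 20 kDa tag nevertheless hinder activation? It sits on flexible linkers at the end of the upper lobe, outside the ligand cleft. To overturn our reading, it would have to block the normal movement and substitute a different ligand-driven one, which is unlikely. A modest shift in calcium sensitivity is more plausible, but we are comparing essentially no free calcium with strongly activating concentrations of two cooperating ligands. Such a shift would matter for an EC50 and much less for these endpoints.

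Could the dyes change brightness or orientation without the domains moving? Both sit on flexibly attached tags, which helps average their orientations, and the two dyes are ordinary cyanine-type labels with no particular calcium response. That makes small errors in distance plausible, but a doubling of efficiency unlikely.

Now we put in the numbers. Distance scales as the sixth root of (1/E − 1), giving 1.26 Förster radii at 0.2 and 1.07 at 0.4. That is about 15% closer, or roughly 1 nm for a Förster radius of 5–6 nm.

We can conclude that calcium plus tryptophan rearranges the extracellular dimer so that its N-terminal labels move closer together, consistent with a change from the resting to the active conformation. These two conditions give us the ligands' combined effect. Separating their contributions would take each ligand alone, and the single distance does not by itself distinguish lobe closure from subunit rotation.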